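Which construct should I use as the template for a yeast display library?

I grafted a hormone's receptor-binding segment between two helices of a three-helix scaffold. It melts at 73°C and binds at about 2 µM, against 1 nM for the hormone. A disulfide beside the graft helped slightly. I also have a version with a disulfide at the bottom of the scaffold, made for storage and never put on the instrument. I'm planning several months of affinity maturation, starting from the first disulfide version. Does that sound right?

Measure the storage version before choosing. It could be your best binder, and it might change how much maturation you need.

To a first approximation, the KD you observe is the intrinsic KD divided by the fraction of molecules in a binding-ready shape. A bundle melting at 73°C can still have a small fraction, because folded helices can slide or spread apart. Pinning their far ends may realign the segment between them. The gain can exceed tenfold and beat a disulfide next to the graft.

I would work in this order.

1. Establish a fair benchmark. Mutate the hormone's receptor contacts that your graft omits and measure that protein. Its KD may be hundreds of times higher than 1 nM.
2. Scan the full scaffold for positions on different helices with Cβ atoms roughly 3.5–4.5 Å apart and a modeled χ3 around ±90°. Keep anything that contacts the receptor or supports the segment's shape.
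3. Complete a panel covering three locations: the graft junction, the segment to the third helix, and the far ends of the two flanking helices. Check whether your storage version really joins those two, and make that pair if it doesn't.
4. Use size exclusion and nonreducing SDS-PAGE to exclude linked dimers, which can look tight through avidity.
5. Assay the whole panel with the uncrosslinked parent. Scout from 5 nM to 50 µM, then run a separate twofold series around each rough KD. Leave time for slow dissociation.
6. Pick the template by affinity and off-rate. Don't dismiss a big improvement because the bond is remote, and don't rank by melting point.
7. Compare the winner with your benchmark and, if you can, solve its receptor complex. If it already reaches the benchmark, aim the library at gaining contacts.

There is too little evidence to say that distant bonds usually win, but this panel costs little compared with months of sorting from the wrong template.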